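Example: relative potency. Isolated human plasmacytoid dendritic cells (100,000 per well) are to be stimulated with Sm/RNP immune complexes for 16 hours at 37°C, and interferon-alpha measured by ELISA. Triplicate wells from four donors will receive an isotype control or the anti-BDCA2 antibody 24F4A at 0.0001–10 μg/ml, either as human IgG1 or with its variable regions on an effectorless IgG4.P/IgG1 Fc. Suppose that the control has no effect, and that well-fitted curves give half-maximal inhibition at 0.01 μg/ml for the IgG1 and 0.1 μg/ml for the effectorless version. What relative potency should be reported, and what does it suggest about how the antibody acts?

The ratio of half-maximal concentrations is 0.1/0.01, making the IgG1 ten times as potent. Because the variable regions are identical, the difference points to a contribution from the Fc.

Could the IgG1 simply be killing the cells, lowering interferon without regulating its production? That would need effector cells such as NK cells, or active complement. Isolated plasmacytoid dendritic cells in ordinary culture medium offer little of either, so killing is an unlikely explanation. The inactive isotype control also shows that free antibody at these concentrations does not block the response nonspecifically.

The tenfold relative potency therefore stands, or equivalently 0.1 for the effectorless version relative to the IgG1. Since the effectorless antibody still inhibits, BDCA2 engagement is sufficient for suppression, while a functional Fc adds potency. A plausible mechanism is that antibody anchored to BDCA2 also engages CD32a (FcγRIIa) on the same cell, blocking or internalising the receptor needed to take up immune complexes. The curves support this dual action, although they do not themselves identify the Fc receptor.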